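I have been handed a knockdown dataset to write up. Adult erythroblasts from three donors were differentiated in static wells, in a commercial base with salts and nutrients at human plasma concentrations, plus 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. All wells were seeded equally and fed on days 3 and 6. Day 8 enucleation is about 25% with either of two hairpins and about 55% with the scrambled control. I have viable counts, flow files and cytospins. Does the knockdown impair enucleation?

A figure of 25% makes me check the medium before I blame the cells. Healthy erythroblasts can sit at that level on day 8 when the base is IMDM, whose composition departs from that of blood, and even 10% plasma does not make up the difference. Had these been IMDM cultures with low values throughout, I would want each donor split between that base and human plasma-like medium.

But these cells were already in a plasma-like base, with sufficient serum, transferrin and erythropoietin. The controls also reach the level I would expect there. That concern does not apply, and another medium comparison would add nothing to this question.

I will do the ordinary analysis, comparing each hairpin with its own donor's control. I will score CD235a-positive, DRAQ5-negative cells, keep extruded nuclei out of the counts and confirm the morphology on the slides. Then I will calculate viable count × enucleated fraction ÷ cells seeded, to capture any cell loss. Provided the target is depleted and these routine checks agree, I will report that the knockdown reduces day 8 enucleation.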